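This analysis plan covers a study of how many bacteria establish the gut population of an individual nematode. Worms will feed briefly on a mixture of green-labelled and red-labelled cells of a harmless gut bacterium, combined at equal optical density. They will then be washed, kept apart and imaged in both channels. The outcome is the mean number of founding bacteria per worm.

We will tally green-only (G), red-only (R) and two-colour (B) worms separately. Assuming independent Poisson founders, we will estimate their mean as λ = ln(1 + B/R) + ln(1 + B/G), and the green share as the first term divided by λ.

Unequal shares make two-colour worms rarer, so their fraction alone gives only a lower bound. Strong imbalance occurs with linked plant virus replicons delivered by Agrobacterium; in worms it is a risk that these tallies will check. We will report λ and the share together, as model-based estimates whose absolute accuracy is untested.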